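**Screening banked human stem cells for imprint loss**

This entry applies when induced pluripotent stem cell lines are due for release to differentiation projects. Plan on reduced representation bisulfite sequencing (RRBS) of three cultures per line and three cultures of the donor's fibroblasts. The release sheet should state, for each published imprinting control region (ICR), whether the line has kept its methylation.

1. **Count covered CpGs and plot donor and stem cell methylation inside, between and beside the published intervals before scoring them.** In RRBS of mouse embryonic stem cells lacking maternal DNMT3L, strict overlap misses about half to nearly all hypomethylated CpGs at some loci. Whether human boundaries share this problem is unsettled, so let the plots decide.
2. **Test individual CpGs genome-wide.** Start with at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01. Filtering by annotation first would discard any neighbouring hits.
3. **Look for adjoining hits that fall from about 50% to very low methylation.** An imprint occupies one parental allele, so its loss produces this pattern.
4. **Mark loci with no covered CpGs as unassessable.** They provide no evidence of retention.
5. **Set the boundaries from the pattern.** Keep them where covered neighbours lack it, and merge or extend them where adjoining hits show it. Score those final intervals and list every coordinate change on the release sheet.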